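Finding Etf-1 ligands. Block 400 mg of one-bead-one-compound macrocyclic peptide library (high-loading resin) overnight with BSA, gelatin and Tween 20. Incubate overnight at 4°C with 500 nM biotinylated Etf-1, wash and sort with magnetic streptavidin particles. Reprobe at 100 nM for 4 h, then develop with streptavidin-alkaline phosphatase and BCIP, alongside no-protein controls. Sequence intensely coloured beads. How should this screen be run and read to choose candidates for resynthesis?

Each bead displays many copies of one peptide, and colour develops wherever biotinylated Etf-1 survives washing and recruits alkaline phosphatase. On high-loading resin, the local peptide concentration is roughly tens of millimolar or more. One protein can touch several neighbouring peptides at once and rebind as soon as it dissociates, while magnetic particles and tetravalent streptavidin add further multivalency. Weakly binding sequences, especially hydrophobic or highly charged ones, can therefore stain as intensely as good ligands.

As written, the screen is likely to yield many dark beads whose peptides bind poorly in solution. Blocking and reprobing at 100 nM help, but leave the ligand density unchanged. The no-protein controls reveal binding to streptavidin or the detection enzyme, but cannot expose weak, multivalent capture of Etf-1 itself.

Preferably, make the library on spatially segregated beads, reducing surface peptide density roughly ten- to a hundredfold while keeping the interior fully loaded for sequencing. Run the magnetic sort and 100 nM reprobe on these beads, wash consistently, and stop BCIP development while only a few are strongly coloured. Strip the hits and counterscreen them with detection reagents alone and with an unrelated biotinylated protein, discarding any that stain.

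If the existing library must be used, lower Etf-1 towards roughly 10–20 nM, lengthen the washes and include excess unrelated protein as competitor. Expect false positives to remain, and treat colour as a way of shortlisting beads without ranking their affinity.

After sequencing, group the hits into families and favour recurring, position-specific motifs over sequences that share only charge or hydrophobicity. Resynthesise several members of each family on a small scale and measure binding in solution, for example by fluorescence anisotropy with competition by unlabelled peptide. Let those dissociation constants and selectivity over a control protein decide which candidates advance.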